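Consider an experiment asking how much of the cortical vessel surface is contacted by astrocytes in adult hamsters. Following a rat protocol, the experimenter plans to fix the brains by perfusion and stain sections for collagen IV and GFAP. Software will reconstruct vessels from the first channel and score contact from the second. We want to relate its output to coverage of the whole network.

A segment enters the calculation only if its vessel stain is detected. Let f be the fraction of surface missed, M its coverage, and V the coverage of visible vessels. Adding the covered areas gives true coverage T = (1 − f)V + fM. The software reports V, so the shortfall is T − V = f(M − V).

Missing vessels therefore lower the result whenever they are better covered than the rest. In perfusion-fixed adult rats, GFAP-rich segments often lack collagen IV staining, even without injury and after pepsin. That evidence is only qualitative, and hamsters need their own check.

Finding f requires an independent vessel label. Filling gaps with GFAP would make the denominator depend on the measured signal. The new label must continue through wrapped segments and preserve GFAP relative to conventionally fixed controls. In mice, tomato lectin can leave vessels unmarked, while fluorescent gelatin can shrink GFAP-positive area.

Measure T as the fraction of validated surface within a fixed distance of GFAP, then recalculate on collagen-positive segments to obtain V.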